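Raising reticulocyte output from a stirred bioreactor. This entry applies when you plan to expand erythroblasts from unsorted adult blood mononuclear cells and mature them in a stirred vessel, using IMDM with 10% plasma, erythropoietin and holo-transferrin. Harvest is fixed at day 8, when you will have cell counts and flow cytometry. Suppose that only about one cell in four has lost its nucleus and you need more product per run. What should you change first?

The usual response is to adjust the supplements or try another donor, which leaves the basal medium untested. In dishes, that base matters even with 10% plasma. Cells of this origin reach roughly a quarter enucleation by day 8 in IMDM, but exceed half in human plasma-like medium (HPLM), which also gives more cells. The advantage has not been established in bioreactors, so test it in your vessel.

1. Divide one batch of erythroblasts between IMDM and HPLM. Match the seeding density, working volume, stirring and gassing.
2. Supplement both identically. A workable recipe is 10% plasma, 500 µg/mL holo-transferrin, 3 U/mL erythropoietin, 10 µg/mL insulin and 4 U/mL heparin.
3. Refresh both vessels on days 3 and 6.
4. Sample on day 8. Take the CD235a-positive, DRAQ5-negative cells as the enucleated fraction, and confirm on cytospins.
5. Count cells without the extruded nuclei, which measure under 7 µm. Multiply that count by the enucleated fraction. Judge the vessels by this reticulocyte yield, because a percentage alone misses differences in cell number.

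If both vessels perform badly, turn to the cells and supplements. If IMDM yields as much as HPLM at harvest and meets your needs, you have no reason to change it.

Enucleation is still climbing on day 8 in dishes, and it is unsettled whether IMDM eventually catches up. Should your schedule ever permit a later harvest, measure both vessels on that day too. Equal yields then would mean that any early lead was only speed. Test cell function separately if the product requires it, since losing a nucleus does not prove that a cell works normally.

If HPLM delivers more reticulocytes on day 8 in your reactor, confirm with other donors and move the process to it.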